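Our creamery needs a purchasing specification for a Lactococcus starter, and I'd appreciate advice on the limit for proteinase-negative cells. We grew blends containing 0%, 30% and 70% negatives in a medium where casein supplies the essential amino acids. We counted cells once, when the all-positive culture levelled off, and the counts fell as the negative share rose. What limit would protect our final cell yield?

Most people would interpolate a cutoff from those counts, but that could confuse slow growth with lost yield. Negatives consume peptides without supplying enzyme. In Bacillus on protein, 80% non-producers can halt measurable growth altogether. Evidence elsewhere is mixed, and some blends eventually match or exceed pure producers, so check your starter directly.

Calculate each starting fraction as negatives divided by total cells. Test several fractions at several casein concentrations, including your working level, in identical vessels. Count until every blend plateaus, then set the limit from those yields, recording delays separately.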